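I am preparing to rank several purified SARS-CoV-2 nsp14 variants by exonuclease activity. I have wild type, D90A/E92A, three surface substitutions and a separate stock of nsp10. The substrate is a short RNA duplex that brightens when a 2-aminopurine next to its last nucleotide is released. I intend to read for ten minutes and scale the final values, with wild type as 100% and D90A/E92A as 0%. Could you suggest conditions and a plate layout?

Change the zero to RNA without enzyme, and treat D90A/E92A as an unknown. With nsp10, it may give a lag and then a slow rise, in which case your scale would erase real activity. Labs disagree about this for unknown reasons, and the mutant can look inactive by FRET or on gels even with ample enzyme. You will need a pilot with your own protein.

1. Start at 30°C with about 10 µM duplex, 0.01–0.1 µM nsp14, a tenfold excess of nsp10 over nsp14, and 2 mM magnesium. Excite at 310 nm and collect at 380 nm.
2. Lay out substrate wells with no protein, nsp10 alone, every variant alone, and every variant with nsp10. Use separately purified subunits at matched concentrations. These wells matter most if the double mutant rises. Activity that appears only on mixing supports intrinsic catalysis, while comparable activity from one component suggests contaminating RNase. Wild-type carryover would also respond to nsp10, so this layout cannot exclude it.
3. Include free reporter equimolar with the substrate, and calculate conversion as (F − F_RNA)/(F_free − F_RNA). Here F is the sample, F_RNA is the blank and F_free is the standard.
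4. Keep reading well after wild type levels off. Your reporter needs two excisions, so a slow variant might spend all ten minutes in its lag.
5. Rank the variants by their lags and subsequent linear slopes per unit enzyme. Late endpoints flatter slow variants, which keep working after wild type runs out of RNA. A surface substitution may turn out to be more disabling than the catalytic one.
6. Test the same double-mutant preparation by FRET or on a gel.

Report its activity as detected or not detected, and give your conditions and detection limit.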